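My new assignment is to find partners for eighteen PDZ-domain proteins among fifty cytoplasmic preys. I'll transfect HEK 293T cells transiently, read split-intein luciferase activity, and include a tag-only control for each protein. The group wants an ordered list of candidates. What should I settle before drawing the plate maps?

Above all, I must fit a baseline to dozens of presumed non-binders, run with the candidates and spanning their tag-only products. With S for pair signal and B and P for the two controls, that baseline is log S = α + β·log(B × P). Just using S/(B × P) would gain me very little. Across a hundredfold range of products, background moves only about twenty-five-fold, so I'd be marking the top end down about fourfold too much. I'll reserve those wells first and order the list by how far each candidate's log S exceeds the baseline.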